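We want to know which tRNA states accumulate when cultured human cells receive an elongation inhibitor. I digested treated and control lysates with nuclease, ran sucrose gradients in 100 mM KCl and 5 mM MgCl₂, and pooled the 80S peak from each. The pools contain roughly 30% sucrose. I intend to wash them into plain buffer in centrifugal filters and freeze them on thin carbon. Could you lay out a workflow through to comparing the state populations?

Your planned exchange is appropriate. Removing sucrose is a concern for isolated ribosomal subunits, which can clump or lose order at their edges without it. You pooled assembled 80S ribosomes, which are generally frozen successfully in sucrose-free buffer, so wash it out and benefit from the contrast.

1. Prepare cold buffer containing 20 mM HEPES pH 7.5, 100 mM KCl, 5 mM MgCl₂ and 1 mM DTT. Maintaining the magnesium helps keep the ribosomes assembled. If the inhibitor binds reversibly, include it throughout for the treated sample.
2. Dilute each pool with this buffer and concentrate it at 4 °C in a 100 kDa filter. Three rounds of tenfold dilution and reconcentration take 30% sucrose to about 0.03%. Mix gently between spins, and never let the membrane dry.
3. Clear the samples with a brief spin, measure absorbance at 260 nm, and adjust to a starting concentration of 100–200 nM.
4. Put 4 µL on each glow-discharged carbon grid in a cold, humid chamber. Allow about 30 seconds for adsorption, then blot and vitrify.
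5. Collect a short screening set to confirm thin ice, intact ribosomes and a good spread of views. Then record both conditions with matching settings.
6. Combine the datasets while retaining their labels. Discard junk and any stray subunits, and refine a consensus map.
7. Classify first by small-subunit rotation, then with masks around the tRNA and factor-binding sites. Refine each class to establish its identity.
8. For each sample, divide the number of particles in each state by its total of accepted 80S particles.

Handle treated and control material side by side, because weakly bound factors and tRNAs can dissociate during purification. Confirm any population shift with independent cultures, since many particles from a single preparation still amount to one biological replicate.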